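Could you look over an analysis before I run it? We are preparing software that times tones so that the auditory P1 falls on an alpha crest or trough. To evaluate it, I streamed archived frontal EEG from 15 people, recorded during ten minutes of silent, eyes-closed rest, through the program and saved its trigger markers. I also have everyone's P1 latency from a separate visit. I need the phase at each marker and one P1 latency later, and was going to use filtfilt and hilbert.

Your plan is suitable. That pipeline becomes risky when a real sound follows each marker. The filter draws on future samples, so a large evoked response can leak backward and make opposite conditions look almost aligned at P1, even with correct onset phases. Your markers were placed on recordings of silent rest. Nobody heard a tone, so there is no evoked response to leak.

Proceed as follows.

1. Find each person's alpha frequency f from the resting spectrum after removing its 1/f trend. Express their P1 latency L in seconds.
2. Confirm that the program's onset target equals (desired phase at P1 − 360° × f × L) modulo 360°, with crests at 0°. For 10 Hz and 0.050 s, that means 180° to reach a crest and 0° to reach a trough.
3. Run filtfilt over the continuous recording with a band of 0.75f to 1.25f, and apply hilbert. Drop markers near artifacts or within a few seconds of either end of the file.
4. Read the angle at every remaining marker and L seconds afterward.
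5. Score the targeting at the markers by averaging exp(i × (measured − target)), with angles in radians. The direction of this average is your bias, and its magnitude is your consistency. A bias near 10° and a magnitude near 0.9 would be good, though an independent offline estimate may score lower than the program's own.
6. Calculate each condition's circular mean at L, person by person, and report the separation.

Expect the means to remain close to half a cycle apart, with somewhat more scatter at the later time because alpha frequency wanders. If they miss their intended phases, inspect the marker timing and the values of f and L given to the program.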